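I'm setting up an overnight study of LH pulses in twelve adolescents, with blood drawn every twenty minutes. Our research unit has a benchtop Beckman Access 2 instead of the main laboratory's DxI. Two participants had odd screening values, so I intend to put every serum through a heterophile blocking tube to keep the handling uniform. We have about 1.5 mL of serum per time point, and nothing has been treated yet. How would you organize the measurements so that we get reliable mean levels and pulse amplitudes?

Each Access 2 reading comes from light generated by an alkaline phosphatase label retained on magnetic particles. As on the DxI, the LH particles carry goat anti-mouse complexes, which you can confirm in the insert. Your tubes would add mouse antibodies to that mixture, and this is the suspected reason that they can produce falsely high LH. Most treated sera read about the same, while an appreciable minority read two to forty times higher. You could end up with inflated profiles or apparent pulses that were never secreted.

Measure the profiles in untreated serum, and handle the odd screening values separately.

1. Have those two participants' untreated sera assayed on a different system, such as Roche Cobas. The DxI shares your chemistry, so it offers no independent check.
2. If you still want to assess the tubes, split spare serum from each participant and several interference-free donors. Run treated and untreated halves on both systems. One donor could easily miss a sporadic effect.
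3. Compute treated divided by untreated for each pair, and graph it logarithmically. Record the median, extremes, and proportions doubling or halving. Run a Wilcoxon signed-rank test with one pair per person, but don't let a nonsignificant result excuse a huge jump.
4. Determine your coefficient of variation from replicates, and mark changes beyond about 2.8 times that value.
5. Work out the typical between-system bias from the untreated halves.
6. Examine each marked pair. An increase confined to the Access points to the tube, and that value stays out of your dataset. A decrease into agreement points to interference in the serum.
7. If untreated results remain discordant, measure that person's entire night on the other system, and ask Beckman about blocking interference aimed at goat antibodies or the enzyme label.

The evidence covers few settings and may not extend to every tube product, so these splits are your check on the one you bought.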